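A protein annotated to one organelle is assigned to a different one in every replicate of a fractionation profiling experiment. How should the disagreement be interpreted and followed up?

Treat it as a credible finding that needs an independent test. Agreement across replicates makes noise unlikely, but a systematic artefact would repeat just as faithfully.

Most often the annotation is incomplete or comes from another cell type, so check whether it rests on endogenous protein, an overexpressed fusion or just a prediction. Next most likely is that the protein occupies several sites. Profiling reports the steady-state average, so an ER and plasma membrane protein, for example, can be classified as endosomal. The remaining possibilities are poor separation of the two organelles, redistribution during lysis (especially of peripheral membrane and soluble nuclear proteins), or peptides belonging to a different isoform or paralogue.

The quickest way to distinguish these is to plot the protein and its individual peptides against markers for both compartments, along with its known binding partners. A close match to the new organelle, supported by several unique peptides, favours a real location. An intermediate or two-peaked profile suggests two pools. Overlapping markers mean you need a better separation, while disagreeing peptides call for requantifying with unique ones only. If other residents of the annotated organelle have shifted too, suspect damage and homogenise more gently.

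Then image the endogenous protein in the same cells with markers for both organelles, using an antibody validated by knockout or knockdown. Without a good antibody, knock in a small tag away from any targeting signal, since overexpression can itself cause mislocalisation. If imaging is ambiguous, use organelle immunoprecipitation or proximity labelling. Protease protection with and without detergent will show whether the protein is inside, and extraction with 0.1 M sodium carbonate at about pH 11.5 helps distinguish peripheral from integral association.

If a second method agrees, report a new or additional location in that cell type. Until then, describe the protein as co-fractionating with the organelle.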